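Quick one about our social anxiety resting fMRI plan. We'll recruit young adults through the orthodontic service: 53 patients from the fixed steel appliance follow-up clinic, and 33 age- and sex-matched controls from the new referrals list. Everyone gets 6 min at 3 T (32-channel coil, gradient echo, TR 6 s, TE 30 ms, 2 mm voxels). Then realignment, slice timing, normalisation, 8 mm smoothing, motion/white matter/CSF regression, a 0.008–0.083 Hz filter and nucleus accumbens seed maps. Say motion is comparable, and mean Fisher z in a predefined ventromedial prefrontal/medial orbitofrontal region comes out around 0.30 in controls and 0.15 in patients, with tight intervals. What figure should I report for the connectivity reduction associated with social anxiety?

I'll follow the signal from its source. It begins as small oxygenation changes in the accumbens and ventromedial prefrontal cortex, which gradient echo reads through local field differences. But your patients come from a fixed steel appliance clinic, while newly referred controls presumably have no braces yet. Steel disturbs the field well beyond the mouth, and at 3 T orbitofrontal cortex is especially exposed, with the accumbens also at risk. By 30 ms, much of the signal there may have dephased or been displaced, while thermal noise remains.

Could I recover it downstream? Small voxels limit the loss, but normalisation cannot restore signal, smoothing mixes in neighbouring tissue, and nuisance regression leaves the thermal noise behind. Comparable motion doesn't help. Having only 60 volumes makes estimates noisy, but does so in both groups.

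What reaches the correlation is therefore a smaller neural share of the variance in patients. Would that be enough? Halving a correlation requires that share to halve in both regions, or fall to a quarter in one. Steel braces could readily do that, turning 0.30 into 0.15 with identical neural coupling and tight intervals.

So I wouldn't report any figure as the reduction associated with social anxiety. The 0.15 difference is confounded with appliances and could be entirely artefact, and covarying signal quality can't reliably separate the two. I'd recruit both groups before fitting, or scan after removal with steel retainers excluded, then confirm comparable regional coverage and temporal signal-to-noise ratio.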